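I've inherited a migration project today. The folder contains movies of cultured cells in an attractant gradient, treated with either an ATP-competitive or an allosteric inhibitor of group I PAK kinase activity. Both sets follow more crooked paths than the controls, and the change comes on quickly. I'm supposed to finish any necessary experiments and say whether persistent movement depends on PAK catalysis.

A PAK molecule that cannot phosphorylate anything can still bind Rac and its other partners. In fibroblasts it seems to build up as a scaffold, driving PI3K-dependent actin waves that may drown out a gradient. Both drugs could do that on target, and quickly, so neither their agreement nor the timing reassures me.

Does it happen in our cells? Labs disagree, and some cancer lines actually lose phospho-AKT. I'll blot phospho-AKT against total AKT, measure spreading and count cortactin rings in at least 100 cells per replicate.

Whatever those show, the experiment I most need is PI3K co-inhibition. That means vehicle, PAK inhibitor, 10 µM LY294002 and both, given an hour ahead, each with and without attractant. I'll divide displacement by path length over matched durations, then subtract the no-gradient value.

I can only interpret this if cells still respond in LY294002 alone and both drugs work in combination. Recovery would mean they can manage without PAK catalysis while PI3K is inhibited. A lingering deficit against LY294002 alone would favour a direct requirement, though it wouldn't prove one.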